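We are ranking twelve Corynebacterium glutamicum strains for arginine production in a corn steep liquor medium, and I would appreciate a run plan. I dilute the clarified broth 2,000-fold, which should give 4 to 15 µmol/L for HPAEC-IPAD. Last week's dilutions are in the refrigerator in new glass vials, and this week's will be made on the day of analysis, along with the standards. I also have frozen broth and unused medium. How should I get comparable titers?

Make new dilutions of all the broths in polypropylene vials, and use polypropylene for standards and blanks too. Unwashed glass can give a peak that merges with barely retained arginine and increases with storage, which would favor last week's strains. An extra 2 µmol/L in the vial becomes 4 mmol/L in your reported titer.

Before trusting any result from glass, inject water from those vials, both fresh and after an equal time in the refrigerator. Convert the peak to apparent arginine, b, and accept only in-vial concentrations above 20b, which keeps bias below 5%. A week may add a couple of micromoles per liter, but that estimate is thinly supported and needs this check.

Calibrate over a verified range, such as 1.5–30 µmol/L with a quadratic fit, and rerun standards regularly as the electrode ages.

Finally, run unused medium alone and spiked at three levels, aiming for 90–110% recovery. Corn steep liquor can mimic millimolar arginine, so check any peak with an independent separation. Do not subtract it as a constant, because cells appear to consume the interferent.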